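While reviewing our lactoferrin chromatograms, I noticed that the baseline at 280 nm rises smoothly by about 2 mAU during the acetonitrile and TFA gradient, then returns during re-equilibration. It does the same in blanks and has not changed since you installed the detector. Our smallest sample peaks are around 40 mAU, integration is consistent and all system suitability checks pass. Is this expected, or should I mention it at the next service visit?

Yes, this is expected, and it doesn't need a service call. As the proportion of acetonitrile rises, the refractive index of the mobile phase and the slight absorbance of TFA change, so the baseline shifts and then returns during re-equilibration. Seeing the same smooth rise in blanks confirms that it comes from the gradient.

A 2 mAU rise spread across the run has a negligible effect on a 40 mAU peak integrated against its local baseline, as your consistent integration and passing suitability checks show.

Carry on as you are, and keep a current blank chromatogram as a reference. It would only be worth raising if the drift grew noticeably or became noisy, and fresh mobile phase would be the first thing to try then.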